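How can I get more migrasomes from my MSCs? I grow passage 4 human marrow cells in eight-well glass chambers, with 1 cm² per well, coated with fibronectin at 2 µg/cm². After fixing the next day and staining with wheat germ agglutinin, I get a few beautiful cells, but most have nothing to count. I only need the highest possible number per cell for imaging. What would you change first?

Switch the coating to poly-L-lysine at 5 µg/cm². For your wells, that means 0.2 mL of a 25 µg/mL solution.

People choose fibronectin because migrasomes appear behind moving cells. However, an MSC that stays put can also produce them by drawing back its edges, so encouraging movement is only one way to get them. Poly-L-lysine tends to give more per cell after a day than fibronectin, collagen IV or laminins, probably because it holds the fibres down better. Extra fibronectin is unlikely to make more of your cells form fibres.

Seed thinly and keep fixing at about 24 hours. Photograph all the way around each cell, since the network may encircle it, and confirm some of the structures with TSPAN4 because your stain labels membranes generally.

The evidence is still slim, so keep some wells on fibronectin at 5 µg/cm². Compare median counts from over 50 cells per coating in each of three independent runs. Should you later need migration trails, return to fibronectin.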